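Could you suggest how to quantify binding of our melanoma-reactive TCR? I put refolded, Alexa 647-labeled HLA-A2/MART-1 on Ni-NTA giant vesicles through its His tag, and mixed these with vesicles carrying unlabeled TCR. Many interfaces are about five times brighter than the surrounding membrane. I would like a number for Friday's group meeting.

First image the HLA-A2 vesicles by themselves at identical loading. Class I prepared this way can join vesicles and concentrate between them, so your bright interfaces may contain no TCR.

Using background-subtracted means, calculate R = I(contact) / [I(free A) + I(free B)], where A and B are the touching vesicles. Plain overlap gives 1, and any excess in this sample is your receptor-free baseline. Then repeat the mixture with a lipid dye in the TCR vesicles, and compare confirmed HLA–TCR pairs against that baseline across at least three preparations.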